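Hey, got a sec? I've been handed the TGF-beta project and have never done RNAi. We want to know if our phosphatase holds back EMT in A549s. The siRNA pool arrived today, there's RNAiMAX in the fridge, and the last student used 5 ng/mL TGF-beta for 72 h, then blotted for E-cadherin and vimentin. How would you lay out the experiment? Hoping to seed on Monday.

Sure! I'd compare your pool with a non-targeting pool, each with and without TGF-beta. Add a lower dose, since 5 ng/mL for 72 h could max out EMT and hide any enhancement.

1. Before Monday, get non-targeting siRNA and Opti-MEM. Resuspend the pool to 20 µM, RNase-free, and aliquot.
2. On Monday, seed about 100,000 cells per well in six-well plates without antibiotics.
3. On Tuesday, mix 25 pmol siRNA and 5 µL RNAiMAX, each diluted in 125 µL Opti-MEM. Wait 5 to 10 minutes and add to cells, making 2.5 mL total (10 nM). Include a reagent-only well and spares for checking knockdown.
4. On Thursday, harvest the spares for qPCR, aiming for at least 70% knockdown. Treat the rest with 0, 0.5 or 5 ng/mL TGF-beta in the last student's serum conditions.
5. On Sunday, photograph, lyse and freeze. Blot every sample for E-cadherin, vimentin, a loading control and the phosphatase, since knockdown can fade with time or possibly with treatment. Seeding on Tuesday instead gives a Monday harvest.

If the phosphatase restrains EMT, expect less E-cadherin and more vimentin, especially at the low dose. A549s already express vimentin, so N-cadherin is a useful extra. Seeing no difference is inconclusive if the phosphatase has come back in the TGF-beta lanes, so in that case try a shorter treatment or CRISPR knockout.

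If knockdown is weak, try 25 nM or reverse transfection. Get three independent runs, then confirm any effect with two individual siRNAs.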